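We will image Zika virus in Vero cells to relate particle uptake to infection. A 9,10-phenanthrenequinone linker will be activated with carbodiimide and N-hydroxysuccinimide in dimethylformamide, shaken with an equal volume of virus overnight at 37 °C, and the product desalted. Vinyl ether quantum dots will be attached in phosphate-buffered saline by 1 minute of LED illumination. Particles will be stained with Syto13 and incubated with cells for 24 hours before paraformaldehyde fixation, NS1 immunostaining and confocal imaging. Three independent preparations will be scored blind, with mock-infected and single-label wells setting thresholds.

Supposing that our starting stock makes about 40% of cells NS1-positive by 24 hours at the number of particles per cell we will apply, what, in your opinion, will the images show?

If I imagine this failing with clean controls, I look for a step that destroys infectivity while preserving fluorescence. Mock and single-label wells establish background and bleed-through, but cannot show that the finished conjugate is infectious.

My first thought is that linker on E protein lysines, plus bulky quantum dots, could hinder attachment or fusion. With modest labelling I would expect a partial loss, since each virion carries 180 copies of E.

Working further back, I find something much larger. Mixing the activated linker with an equal volume of virus gives about 50% dimethylformamide, shaken overnight at 37 °C. That should disrupt the lipid envelope and denature E, and Zika loses infectivity at that temperature even without solvent. Desalting cannot reverse this. Even a hundredfold loss would take 40% positive cells to roughly 0.5%, and I expect a greater loss here. Meanwhile, damaged particles and aggregates can still carry quantum dots and nucleic acid that binds Syto13, so colocalisation would not prove that virions are intact.

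I therefore expect NS1 staining at or near mock levels in all three preparations. There may well be surface or endosomal puncta, some dual-labelled, but these would represent inactivated material and could be misread as uptake without productive infection. Before imaging, I would compare infectivity of untreated, solvent-only processed and fully labelled virus at matched particle input. I would also redesign the coupling as a brief, cool, essentially aqueous step, and only then assess whether the dots themselves impair entry.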